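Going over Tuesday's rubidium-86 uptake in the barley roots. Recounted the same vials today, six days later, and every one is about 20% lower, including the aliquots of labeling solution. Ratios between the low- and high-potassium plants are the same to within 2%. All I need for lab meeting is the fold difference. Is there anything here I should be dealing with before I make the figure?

No, this is just decay, and you can go ahead with the figure. Rubidium-86 has a half-life of about 18.6 days, so after six days you should have 80% of the counts left, which is exactly what you found. The roots and labeling solution fell by the same factor, so it cancels in the fold difference, and agreement within 2% is a good check on the counting.

- Use Tuesday's background-subtracted counts, normalized to root weight. The recount is the same set of samples, so it doesn't add replicates.
- Plot the individual plants relative to the high-potassium mean, with the fold difference and n in the legend.
- If you want absolute uptake later, use the labeling solution aliquots counted on the same day as the roots, which takes care of decay automatically.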